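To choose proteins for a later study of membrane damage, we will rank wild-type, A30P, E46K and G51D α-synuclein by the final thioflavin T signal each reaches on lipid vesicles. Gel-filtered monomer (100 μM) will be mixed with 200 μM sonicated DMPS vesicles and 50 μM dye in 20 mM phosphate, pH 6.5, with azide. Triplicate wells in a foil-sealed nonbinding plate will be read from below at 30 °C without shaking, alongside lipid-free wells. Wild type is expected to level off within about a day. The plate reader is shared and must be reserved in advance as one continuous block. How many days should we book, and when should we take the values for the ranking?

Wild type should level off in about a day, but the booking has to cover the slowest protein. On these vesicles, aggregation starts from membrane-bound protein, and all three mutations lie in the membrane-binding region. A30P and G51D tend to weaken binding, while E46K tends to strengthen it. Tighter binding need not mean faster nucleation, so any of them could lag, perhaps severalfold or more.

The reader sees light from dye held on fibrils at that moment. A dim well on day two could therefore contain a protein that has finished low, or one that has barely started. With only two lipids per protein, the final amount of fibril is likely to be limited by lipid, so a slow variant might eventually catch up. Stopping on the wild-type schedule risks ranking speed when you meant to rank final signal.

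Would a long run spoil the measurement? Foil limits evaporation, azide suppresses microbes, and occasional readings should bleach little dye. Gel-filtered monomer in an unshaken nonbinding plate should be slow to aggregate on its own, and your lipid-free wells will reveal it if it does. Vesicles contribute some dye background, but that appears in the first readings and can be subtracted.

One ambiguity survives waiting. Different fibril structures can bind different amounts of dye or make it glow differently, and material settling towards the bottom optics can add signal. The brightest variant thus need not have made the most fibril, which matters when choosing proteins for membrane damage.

That dependence on structure also bears on timing. If one fibril form can slowly give way to a brighter one, would a limited lipid supply cap the signal at all? It need not, so a lagging variant could overtake wild type, and a day without drift would not show that a well had finished. We need a minimum duration that holds regardless of how the traces look.

Nothing in the recipe lets me calculate that minimum. The limited experimental evidence available indicates that the delays on DMPS are very long. G51D may sit at baseline for over a week, and E46K may rest on intermediate plateaus until roughly 300 hours. Each usually goes on to far exceed wild type by about 400 hours.

So book 25 days, treating 17 as the least you can accept, and read for the entire block. Rank the baseline-subtracted signals averaged over its final day. Choose a low gain at the outset, with wild type below one percent of full scale, and label any value that is still rising as a lower bound. I am confident about needing well over two weeks, but less sure of the exact transition times with your vesicle preparation.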